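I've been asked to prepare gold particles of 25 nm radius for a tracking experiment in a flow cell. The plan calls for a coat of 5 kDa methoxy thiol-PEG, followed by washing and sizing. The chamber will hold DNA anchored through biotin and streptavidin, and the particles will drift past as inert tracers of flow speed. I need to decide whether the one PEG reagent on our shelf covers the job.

Gold, 5 kDa PEG and streptavidin together make me pause. When a few biotins sit on chains as long as their neighbours, particles capture targets poorly even after loading with a hundredfold protein excess. For that job I'd want 3 kDa background under 5 kDa tethers.

But the biotin here belongs to the chamber. My tracers carry no ligand, so nothing in their coat has to be reached. The PEG only needs to stop clumping and sticking. I'll use the 5 kDa stock alone, then wash and size as planned.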